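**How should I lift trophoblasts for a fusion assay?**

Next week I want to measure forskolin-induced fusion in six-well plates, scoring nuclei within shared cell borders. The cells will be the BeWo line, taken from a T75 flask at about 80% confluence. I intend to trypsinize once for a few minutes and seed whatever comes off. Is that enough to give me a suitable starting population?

**Best answer**

Yes, a single brief treatment is right.

The first cells released by trypsin are a concern when you isolate primary trophoblasts from early rhesus placental villi, at 52–55 days. That tissue is digested repeatedly, and the fractions differ. Following Percoll and plating, the first three rounds give roughly 40% cytokeratin 7-positive, vimentin-negative cells, while the next five give upwards of 90%. People doing that job should complete eight rounds, keep the final five and assess both markers.

You have BeWo cells in a flask. An established line comes off as one population, and there is no tissue being broken down into successive fractions. Passage it normally:

1. Warm your complete medium, calcium- and magnesium-free PBS, and trypsin-EDTA.
2. Aspirate the old medium and rinse with about 10 mL of PBS, because leftover serum inhibits trypsin.
3. Cover the monolayer with 2–3 mL of trypsin-EDTA at your laboratory's usual strength, commonly 0.05% or 0.25%.
4. Incubate at 37 °C and look under the microscope after about 3 min. Continue until the cells have rounded up and are lifting across the whole surface.
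5. Add about 8 mL of serum-containing medium, rinse it over the growth surface, and pipette gently to disperse clumps.
6. Spin at about 200 × g for 5 min, remove the supernatant and resuspend in fresh medium.
7. Count viable cells and seed the same number in every well.
8. Let the cells attach overnight before adding forskolin or the matching vehicle.

Take particular care with dispersal and counting. Clumps make cell borders hard to score, and uneven density changes how many neighbors each cell can fuse with. Repeated long exposures to trypsin would only stress the cells.

Lift the flask once and seed your plates from that suspension.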